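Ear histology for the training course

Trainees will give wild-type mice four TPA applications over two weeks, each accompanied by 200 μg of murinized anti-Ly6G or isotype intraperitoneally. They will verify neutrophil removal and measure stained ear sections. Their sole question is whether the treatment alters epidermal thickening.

Run the usual depletion check and compare thickness directly.

1. Confirm that thickness is the only endpoint. Murinized anti-Ly6G raises blood monocytes in TPA-treated mice, which could confuse other readouts. Epidermal thickening, however, is unaffected both by this antibody and by rat 1A8, which causes no detectable monocyte rise.
2. Verify neutrophil loss using markers other than Ly6G, because bound antibody blocks that stain.
3. Measure coded sections to avoid observer bias, and report the comparison with inflamed isotype controls without adding a rat antibody cohort.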